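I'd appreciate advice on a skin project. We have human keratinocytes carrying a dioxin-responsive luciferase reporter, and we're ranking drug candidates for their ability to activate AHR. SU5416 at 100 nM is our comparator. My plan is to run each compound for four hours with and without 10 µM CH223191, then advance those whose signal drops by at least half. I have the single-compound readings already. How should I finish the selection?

Drop the requirement that the signal halve, because it could discard real agonists, including your comparator. CH223191 is ligand-selective. In hepatoma reporters, expect 100 nM SU5416 plus 10 µM antagonist to stay near SU5416 alone, although the response needs AHR. Results elsewhere are inconsistent, and that expectation may not transfer to keratinocytes, so measure it there.

First find each compound's response time and EC50. Then titrate CH223191 against a fixed dose of each, running 1 nM TCDD alongside to show that your cells can be blocked. Next, run each agonist's dose curve with and without 10 µM antagonist, including doses below the EC50. Express what remains as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval.

Blockade only at low doses points to competition, while an almost unchanged curve points to selectivity, provided TCDD is inhibited. If it isn't, troubleshoot first.

Test poorly blocked candidates in AHR-deficient and matched wild-type keratinocytes. Advance those that lose activity without the receptor, and confirm them by competitive binding or in ARNT-deficient cells.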